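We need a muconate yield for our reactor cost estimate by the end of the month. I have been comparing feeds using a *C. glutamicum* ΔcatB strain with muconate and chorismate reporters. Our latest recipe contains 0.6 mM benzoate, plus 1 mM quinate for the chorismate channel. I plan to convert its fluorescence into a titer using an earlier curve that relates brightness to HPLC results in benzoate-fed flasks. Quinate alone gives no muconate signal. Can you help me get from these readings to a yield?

Measure muconate in the mixed-feed cultures by HPLC, and base the costing on that value. Your curve was built without quinate, which can amplify the benzoate-driven signal despite having no route to muconate. Whether that extra light represents extra product is not established, so the conversion could overstate your yield.

1. Run biological replicates in the intended reactor medium with neither compound, each separately and both. Record growth, fluorescence per cell, muconate and residual benzoate.
2. Calculate molar yield as muconate formed divided by benzoate consumed. For feed costs, also calculate it per mole supplied.
3. Calculate E = (both − quinate only)/(benzoate only − neither) for fluorescence. A value clearly above 1 shows enhancement. Keep using your old curve only if it also predicts the mixture's measured titer.
4. Do not count on a smaller quinate dose to solve this, since 0.1 mM can be enough. To remove the effect, delete qsuB, whose enzyme diverts quinate carbon to protocatechuate. Then repeat the four conditions and recalibrate both reporters before comparing further recipes.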